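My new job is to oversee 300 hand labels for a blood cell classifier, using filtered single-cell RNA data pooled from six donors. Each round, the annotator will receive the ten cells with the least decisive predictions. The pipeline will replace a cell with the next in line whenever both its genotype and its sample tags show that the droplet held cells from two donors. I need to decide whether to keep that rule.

I would object if we were dodging possible doublets by dropping to the 75th percentile of uncertainty, since that trains a worse classifier than random selection at this budget. Here we stay at the top of the ranking. A droplet is skipped only when genotype and tags confirm two cells, and neither piece of evidence depends on the classifier. Such a droplet isn't a valid single-cell training example. I'll keep the rule, record the exclusions, and have the annotator label the next most uncertain cell.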